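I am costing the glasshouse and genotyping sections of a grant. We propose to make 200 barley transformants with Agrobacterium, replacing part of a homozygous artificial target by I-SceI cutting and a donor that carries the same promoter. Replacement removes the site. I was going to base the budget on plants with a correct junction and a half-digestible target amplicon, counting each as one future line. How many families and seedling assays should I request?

Budget around digestion-resistant plants instead. The half-cut ones mostly yield no targeted line, their junctions being unlinked or uninherited. Digest all 200 target amplicons with I-SceI beside a fully cleavable starting-line control, and expect roughly twenty to resist. Prioritize those with a junction band.

Twelve selfed offspring give a 97% chance of a replacement homozygote from a nonchimeric heterozygote. Some resistant parents will fail, and inherited events can be imprecise, so promise fewer lines than families. Request about twenty families and 240 seedling assays, plus blots and long-range PCR for both ends.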